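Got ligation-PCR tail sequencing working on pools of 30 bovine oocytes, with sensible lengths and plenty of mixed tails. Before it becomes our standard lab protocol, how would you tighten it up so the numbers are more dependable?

I would add spike-ins and unique molecular identifiers (UMIs) first. PCR favours short tails and introduces errors in homopolymers, so you need to know how much of the length distribution and mixed tailing comes from the method.

1. Add synthetic RNAs with pure tails of about 20, 60 and 120 nt at lysis, near your targets' abundance, to measure length bias and false non-A calls. Include one with a known mixed tail. Use template-encoded or chemically synthesised tails, since poly(A) polymerase gives variable products.

2. Put a UMI of 10 to 12 nt in the adapter. With 30 oocytes, thousands of reads may represent few molecules. Build consensuses from at least three reads, and aim for a few hundred molecules per gene.

3. Confirm the mixed tails once without ligation-PCR, since amplicons may overstate U at the start of the tail. In ribodepleted RNA-seq from the same stage, a few dozen reads per gene spanning the UTR and tail junction can expose a large excess. Compare the frequency and position of non-A bases, and interpret only what agrees.

4. Standardise the oocytes. Fix the collection and maturation times, remove all cumulus cells, and score polar bodies for MII pools, because tails change sharply with stage. Snap-freeze in minimal volume.

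5. Fix the PCR at the lowest workable cycle number, chosen by a pilot qPCR. Keep bead ratios constant, around 1.8 times sample volume, and avoid cutting tight gel bands, which selects for tail length.

6. Measure repeatability once by splitting a larger lysate into three 30-oocyte equivalents and processing them on different days. For experiments, use at least three independent collections and spread conditions across batches.

7. Include no-ligase and water controls in each batch, plus an aliquot of one reference RNA to reveal drift.

8. Freeze the analysis settings, including quality thresholds and the definition of the tail boundary, checked against the genome. Report terminal and internal non-A bases separately, with internal ones per nucleotide, since longer tails collect more errors. An RT primer ending in Ts will undercount terminal ones. Treat the pool as the replicate.

If you can only do one validation run, combine the split lysate with the spike-ins and use it to set pass limits. Then aliquot a large batch of adapter and standards for single use.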